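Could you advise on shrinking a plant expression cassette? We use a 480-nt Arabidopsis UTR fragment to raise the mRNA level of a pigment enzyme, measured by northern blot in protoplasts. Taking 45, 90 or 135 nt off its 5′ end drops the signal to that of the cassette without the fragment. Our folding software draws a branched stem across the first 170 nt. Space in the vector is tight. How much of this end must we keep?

Declaring the whole 5′ end necessary could commit you to carrying 170 nt you don't need. Every cut you made lands inside that branched stem, and its remains might interfere with a working region farther along. All three constructs could fail even if the stem contributes nothing.

Remove it completely, with deletions of 175, 182 and 190 nt, and make another that also removes the following domain. Normalize the bands for loading, subtract the no-fragment signal, and divide by the full-length signal corrected the same way. Let the variation among controls set your pass mark.

Place the boundary at the shortest version that passes repeatedly, even though longer ones failed. Keep going until further cuts, including one past the next whole domain, all fail. Such recovery has little evidence behind it so far, so let these blots decide. If the signal never returns, keep the original end.

Before building the vector, test any 5′ and 3′ trims together. Compare the result with the full fragment in the final cassette, because a relocated core may need its flanks.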